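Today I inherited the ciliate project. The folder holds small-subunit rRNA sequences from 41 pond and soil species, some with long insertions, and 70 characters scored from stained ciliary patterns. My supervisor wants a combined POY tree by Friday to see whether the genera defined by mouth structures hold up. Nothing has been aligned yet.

If I leave everything unaligned, the search can shuffle bases until they suit the mouth characters, and I might never see the genes disagree. Equal weighting would not prevent that. So I will start with secondary-structure templates and lock every confidently matched column, with its gaps, using the prealigned option. Only uncertain regions get optimized, each separately. Insertions in different helices belong in different fragments, however alike their lengths. This is a lightly tested safeguard, so I will also check which clades the locked columns recover by themselves.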